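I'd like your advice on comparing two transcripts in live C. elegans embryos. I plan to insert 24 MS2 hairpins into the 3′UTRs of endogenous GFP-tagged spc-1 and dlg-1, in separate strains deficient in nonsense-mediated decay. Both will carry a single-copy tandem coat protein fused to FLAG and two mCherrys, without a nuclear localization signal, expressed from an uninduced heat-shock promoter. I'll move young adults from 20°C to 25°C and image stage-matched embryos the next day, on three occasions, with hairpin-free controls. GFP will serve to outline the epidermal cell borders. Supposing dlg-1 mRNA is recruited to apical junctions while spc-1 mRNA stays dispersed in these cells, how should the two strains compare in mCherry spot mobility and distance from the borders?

I start with what a spot represents: an mRNA, or a small group of them, carrying many coat proteins. A transcript held at a junction should move little and remain near the GFP outline, while a dispersed one should wander through the cytoplasm. I then ask whether the labelling could erase that difference.

Could bound coat protein disturb translation? The hairpins sit beyond the stop codon, out of the path of elongating ribosomes, and the decay-deficient background removes the main threat from a lengthened 3′UTR. Protein output might still shift somewhat, but GFP only has to mark the borders here. Translation would have to fall enough to lose that outline, disrupt the epidermis or prevent any translation-dependent recruitment of dlg-1. That seems unlikely, and the hairpin-free controls would reveal a large loss of GFP or abnormal morphology.

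I also wonder whether free coat protein could hide the spots or form misleading aggregates, since it has no nuclear localization signal. Leaky expression from the uninduced promoter at 25°C should keep the background low, while 24 hairpins concentrate the signal. Aggregates formed by the coat protein alone would appear in the hairpin-free embryos, and both strains carry the same array and reporter, so a shared artefact is unlikely to make just one transcript junctional.

I therefore expect dlg-1 spots to lie closer to the apical borders and to be less mobile on average, with shorter displacements, longer dwell times and a mean squared displacement that flattens for the docked population. Some dlg-1 spots should still move freely before recruitment. The spc-1 spots should be more mobile and more broadly distributed, with a greater median distance from the borders and only passing encounters with them. I would measure both strains in the same apical plane and track spots relative to the borders, before muscle twitching begins.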